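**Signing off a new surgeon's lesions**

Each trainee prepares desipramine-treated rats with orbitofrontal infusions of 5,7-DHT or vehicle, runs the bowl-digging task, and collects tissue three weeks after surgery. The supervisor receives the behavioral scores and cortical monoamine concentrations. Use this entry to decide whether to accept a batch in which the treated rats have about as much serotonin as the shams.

A hurried sign-off would wrongly attribute these values to recovery. That explanation fits orbitofrontal tissue taken around three months or later. At three weeks, serotonin should still be down roughly 80%, so troubleshoot normally.

1. Check standards, labels and dissection records, because measurement errors can conceal depletion.
2. Compare raw concentrations with concurrent shams, because neighboring cortex can also change.
3. If serotonin remains normal, record a failed lesion, because sampling fell within the expected depletion period.
4. Review solution freshness, coordinates and cannula flow before repeating, because each affects delivery.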